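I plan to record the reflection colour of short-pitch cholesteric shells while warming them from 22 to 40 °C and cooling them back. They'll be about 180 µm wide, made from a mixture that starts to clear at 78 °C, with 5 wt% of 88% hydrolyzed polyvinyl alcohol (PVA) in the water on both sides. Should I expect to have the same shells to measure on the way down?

With any heating cycle, ask whether the material under the stabilizer changes phase, since protection can fail when lost order returns. Shells with your recipe can reach the isotropic state intact and then pop within seconds of turning cholesteric again. The suggested, unproven reason is that acetate groups enter the disordered liquid and are later forced out. Programs that cross clearing therefore call for PVA hydrolyzed to 98% or more.

Your highest temperature, however, is 38 K below clearing. The shells remain cholesteric throughout, which is where the usual grade works well. You're also far from its change in surface alignment, which begins only about 1.5 K below clearing.

So expect intact, tangentially anchored shells in both directions. Keep the 88% PVA and record your spectra.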